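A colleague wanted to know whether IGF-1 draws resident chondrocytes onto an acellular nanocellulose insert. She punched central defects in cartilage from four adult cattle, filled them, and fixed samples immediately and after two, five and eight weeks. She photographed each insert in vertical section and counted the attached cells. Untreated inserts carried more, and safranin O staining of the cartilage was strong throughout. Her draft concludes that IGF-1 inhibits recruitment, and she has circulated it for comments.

The conclusion is premature because the photographs omit the likely source of the cells. Cultured cartilage can shed its lamina splendens and apparently release chondrocytes, so her controls may simply be deteriorating faster. Strong safranin O staining can persist through that loss.

The essential revision is to pair every count with a blind erosion grade for that section's whole articular surface. She should use 0 (smooth), 1 (lamina splendens lost), 2 (moderate superficial erosion) and 3 (surface completely lost), with the immediately fixed samples as her reference.

After averaging within explants, she should plot both measures over time for each group. She should report the raw treatment difference beside the difference at comparable grades and times, an unvalidated check that requires overlapping grades.

Smoother treated cartilage with fewer cells would suggest protection and leave attraction open. Fewer cells at equal erosion would make her reading more plausible. Since findings vary between laboratories and causation is unproven, she should first see whether erosion and colonization rise together in her four animals.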